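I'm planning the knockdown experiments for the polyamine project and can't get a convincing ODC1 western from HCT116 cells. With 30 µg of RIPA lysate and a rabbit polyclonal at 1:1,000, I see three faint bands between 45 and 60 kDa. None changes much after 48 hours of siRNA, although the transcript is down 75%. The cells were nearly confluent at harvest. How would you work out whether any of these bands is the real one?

Quite possibly none of them is ODC1. It runs at about 51 to 53 kDa, is scarce, and falls as cells approach confluence. It also turns over so quickly that 48 hours of knockdown should be ample, although increased translation can partly offset transcript loss.

I would first raise the signal. Transfect so that cells are about 50% confluent at harvest, and give fresh medium with 10% serum four to six hours beforehand. Compare control and ODC1 siRNA under those conditions, lysing quickly on ice with protease inhibitors. Load 50 µg on a 10% gel, with a little lysate from ODC1-transfected cells as a positive control, allowing for any tag.

On the same blot, include cells given 50 µg/mL cycloheximide for four hours, which should deplete ODC1 while leaving most background bands. Treatment with 1 mM DFMO for 24 hours is also useful, as it often raises ODC1 protein despite inhibiting the enzyme. Trust a band that matches the positive control, rises with refeeding and falls with two independent siRNAs.

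If the positive control is invisible, change to a knockout-validated antibody. If only that lane works, endogenous protein is below your detection limit, so try a more sensitive substrate or support the qPCR with ODC activity or putrescine measurements. Those are worth having anyway, because they show whether the knockdown affects the pathway.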